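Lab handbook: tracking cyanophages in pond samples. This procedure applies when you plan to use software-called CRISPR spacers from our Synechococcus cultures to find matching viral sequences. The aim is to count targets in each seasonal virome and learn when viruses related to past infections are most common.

Inspect both ends of the spacers before searching, and return any shared terminal block to the repeat. Leftover repeat bases can make strict matching miss real viruses. About eight are misassigned in CRISPRCasdb's entries for one Leptospira interrogans array cluster. Rates for other organisms and finders are unknown, so inspect long arrays too.

1. Pool distinct, consistently oriented spacers by repeat family. Duplicates mimic conservation, and mixed directions hide it.
2. Stack them by each end and look for a block in nearly all. This matters most, because neighboring arrays can agree on a wrong boundary.
3. Compare the repeat with a characterized relative on both strands, since annotated directions can be reversed. With one or two spacers, let this decide.
4. Keep the boundaries if the repeat is complete and the ends vary or share just one base. Trimming would remove real spacer.
5. Transfer any shared block to the adjoining repeat and extend the remaining outermost repeat equally. This recovers full repeats, although improved detection remains to be shown.
6. Search every season with the same checked set, so that counts are comparable.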